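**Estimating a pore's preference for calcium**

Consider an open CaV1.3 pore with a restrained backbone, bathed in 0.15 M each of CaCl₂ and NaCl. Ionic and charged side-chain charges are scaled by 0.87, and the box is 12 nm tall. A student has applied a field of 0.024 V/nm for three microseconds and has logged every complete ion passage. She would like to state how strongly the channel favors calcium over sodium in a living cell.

A crossing ratio belongs to the voltage at which it was counted. Sodium alone conducts well, and it is excluded from mixtures because calcium occupies the filter. In simulations, this protection can largely disappear between 100 and 200 mV, lowering the ratio more than tenfold. The mechanism is unsettled, and real channels need not behave likewise.

First calculate the effective voltage, V = fELz, from the charge-scaling factor, input field and box height. Here, 0.87 × 0.024 V/nm × 12 nm gives about 250 mV, too high to represent physiological selectivity. Extending this run would only make the wrong quantity more precise.

The student should lower the field to about 0.0095 V/nm, giving roughly 100 mV, and collect tens of microseconds across replicates. She should divide calcium crossings by sodium crossings and give a binomial interval, since a handful of sodium events leaves severalfold uncertainty. A calcium-free control at that voltage will show whether the block operates. Because the threshold may depend on the model, she should report both voltages separately and compare other work only at matching voltage.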